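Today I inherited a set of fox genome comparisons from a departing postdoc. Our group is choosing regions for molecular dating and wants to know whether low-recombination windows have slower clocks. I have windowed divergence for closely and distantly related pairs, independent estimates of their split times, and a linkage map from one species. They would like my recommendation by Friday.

If I pool every window, I could recommend exactly the wrong regions. Fast clocks near heavily recombining chromosome ends could make the overall association positive, even if high-recombination windows have the slower clocks farther in.

I'll stick to chromosomes whose structure and recombination appear conserved, and see whether older pairs show stronger divergence upturns at the ends. If so, each pair gets two covariances between divergence and recombination, one from all windows and one from between 25% and 75% of the chromosome's length. I'll nudge those limits to see whether the sign survives.

Regressing covariance on split time and halving the slope tells me how clock rate covaries with recombination. Resampling one shared set of blocks per replicate gives the uncertainty.

Should the interior values drop ever further below zero, I'll check exons, GC content and ancestral population size, then advise that higher recombination marks slower interior clocks. Purifying selection might be why, though mutation rates could also differ. Labs haven't consistently found this, so Friday's memo will show both fits for every chromosome tested.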